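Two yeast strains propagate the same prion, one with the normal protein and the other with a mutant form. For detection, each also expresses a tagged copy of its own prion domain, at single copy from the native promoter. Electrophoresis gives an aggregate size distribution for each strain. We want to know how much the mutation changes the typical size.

The usual approach subtracts one size from the other, which assumes without testing that the tagged fragment affects both strains equally.

Let W and M be the wild-type and mutant sizes without a tracer. The fragment enters the aggregates and changes these sizes by a and b, respectively. Therefore:

observed difference = (M + b) − (W + a) = (M − W) + (b − a)

Matching the promoter, copy number and mutation does not force b to equal a. If the fragment compensates for the mutant's defect, b − a can cancel M − W. Replication reduces noise but leaves that cancellation intact.

One measurement cannot separate two unknown terms. Hence, first measure M − W directly, using tracer-free strains at matched protein levels on a semi-denaturing agarose gel. If a tag is needed, use matching full-length protein and run both pairs together. Agreement in direction and approximate magnitude shows that b − a is small enough to accept the tag.

Evidence for cancellation is narrow, so an observed zero may also be real. Only the direct measurement tells you.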